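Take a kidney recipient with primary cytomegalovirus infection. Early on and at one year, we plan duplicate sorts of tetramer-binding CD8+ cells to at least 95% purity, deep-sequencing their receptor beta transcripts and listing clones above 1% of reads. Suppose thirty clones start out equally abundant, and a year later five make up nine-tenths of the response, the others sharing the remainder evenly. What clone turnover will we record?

Each of the thirty clones starts at about 3.3% of the response, comfortably above the cutoff. At one year, five clones hold 18% each, while the other twenty-five share 10%, or 0.4% each. All thirty are still present, but only five exceed 1% of reads.

Using the same cutoff at both visits might seem to make its effect cancel. It does not, because the abundance distribution has changed: the cutoff excludes nothing early on and five-sixths of the clones later. The denominator can also change. A clone could keep the same number of cells per millilitre and fall from 3.3% to 0.4% simply because the whole response grew about eightfold. Duplicate sorts would reproduce this apparent disappearance, and deeper sequencing would not move a percentage threshold.

The samples also differ in activation state, so receptor transcripts per cell may differ between visits. A shift shared by all clones cancels in read fractions. The minor clones would need roughly a 2.5-fold relative advantage to regain the list, which is possible for an occasional clone but unlikely across the group. Sort impurity matters less still. At 95% purity, the early clones remain near 3.2%, and a contaminant would need to supply about a fifth of the unwanted material to be listed.

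The planned lists will therefore record twenty-five of thirty clones lost, an apparent 83% loss, with five retained and none gained. True turnover is zero, and the real change is in dominance. Every early clone should instead be tracked by sequence in the unthresholded one-year data, and vice versa, with detection limits based on sorted cell numbers and sequencing error. With 10,000 sorted cells, a 0.4% clone contributes about forty cells and should be readily detected. Absolute tetramer-positive counts would then show whether the minor clones contracted or were merely outgrown.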